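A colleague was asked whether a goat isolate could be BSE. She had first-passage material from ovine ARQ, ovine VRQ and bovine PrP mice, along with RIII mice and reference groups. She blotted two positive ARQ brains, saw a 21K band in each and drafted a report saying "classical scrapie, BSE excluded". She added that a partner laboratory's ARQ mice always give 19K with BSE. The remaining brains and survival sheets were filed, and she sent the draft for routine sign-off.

Review: The exclusion is not yet supported. Goat BSE itself can produce 21K in a minority of recipients, and two brains may miss the group's usual pattern. The partner's experience does not help, because lines carrying identical PrP can behave differently. Expression level or genetic background might be responsible, but neither explanation is proven. Finding 19K would not have proved BSE either, since scrapie often produces it in VRQ and bovine PrP mice.

The strongest evidence is in the filed survival sheets. After verifying that a single homogenate supplied every group, she should discard records of negative mice lost before day 100. For each line, she should then calculate:

Efficiency = (positive mice ÷ eligible mice) × survival score.

The score comes from the mean survival of positives. It is 1.00 before 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 from 600 onward. An isolate is BSE-like when the VRQ value is below both the ARQ and bovine values, and two 21K brains would not overturn that finding.

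Next, she should type all remaining positive brains individually and list the 19K, 21K and mixed counts beside each line's own BSE and scrapie references. Any 19K leaves the question open until the comparisons are finished.

She should then examine the bovine PrP brains, where a dominant diglycosylated band points to BSE and a much less glycosylated 19K pattern points to scrapie. The RIII brains provide a further check, with 19K expected for BSE and 21K for scrapie.

I would sign an exclusion only if transmission and blots agree on scrapie. Conflicting evidence or uniformly poor transmission should be called inconclusive. Because the rule has a small evidence base, she should confirm that her references follow it. Her report should also say that low titre can mislead and that mixed infections have not been evaluated.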